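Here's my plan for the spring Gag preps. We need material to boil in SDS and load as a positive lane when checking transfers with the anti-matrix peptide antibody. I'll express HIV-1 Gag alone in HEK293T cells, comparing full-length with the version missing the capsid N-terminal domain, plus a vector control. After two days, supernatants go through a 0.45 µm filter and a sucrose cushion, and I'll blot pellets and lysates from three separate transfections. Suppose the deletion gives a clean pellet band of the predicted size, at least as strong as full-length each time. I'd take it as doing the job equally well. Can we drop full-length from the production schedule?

The material only has to supply a recognisable band after boiling in SDS, so the relevant properties are the epitope, the amount of protein and its behaviour on the blot. The antibody recognises a matrix peptide, and removing the capsid N-terminal domain leaves matrix intact. Any difference in epitope accessibility within the particles should largely disappear on denaturation.

The two pellets might differ in more than the deleted sequence. The shortened Gag could form irregular particles or leave cells partly in vesicles, and filtration followed by a sucrose cushion would not distinguish these from ordinary particles. Equal bands would therefore not prove equivalent assembly. That distinction has no bearing on a positive lane, where the same denatured protein works whatever carried it into the pellet.

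A misleading band is also unlikely. The vector control tests for cellular or serum proteins recognised by the antibody, the predicted size shift supports the identity of the product, and the lysates help reveal degradation. Gag expressed alone has no viral protease, so differences in maturation will not complicate the comparison. Three separate transfections are reasonable evidence of dependable yield for a routine reagent.

The deletion will run at around 40 kDa instead of 55 kDa and may transfer somewhat more readily. That could matter for calibrating the transfer efficiency of full-length Gag, but it is a small concern for confirming that transfer and antibody detection worked. The proposed comparison already tests the material in that very use.

Yes, if the results are as described, full-length can be dropped from the production schedule. The deletion is very likely to serve equally well as the positive lane.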